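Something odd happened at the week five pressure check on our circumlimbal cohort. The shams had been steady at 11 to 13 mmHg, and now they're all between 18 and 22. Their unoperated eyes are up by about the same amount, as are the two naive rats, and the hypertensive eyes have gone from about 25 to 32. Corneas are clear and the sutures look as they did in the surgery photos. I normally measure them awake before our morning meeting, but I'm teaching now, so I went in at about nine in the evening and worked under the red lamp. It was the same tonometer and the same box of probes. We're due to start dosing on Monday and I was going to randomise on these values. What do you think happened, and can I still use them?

You almost certainly measured the normal night-time rise in pressure. Rat IOP climbs after lights off, often by 8 to 10 mmHg, and dim red light leaves that rhythm largely intact. A similar rise in unoperated eyes and naive rats tells you that this has nothing to do with the sutures.

I wouldn't randomise on these values, because animals differ in the size of their nocturnal rise and the readings aren't comparable with your earlier ones. Remeasure at your old morning time before Monday, ideally on two days, under the usual lighting. If the shams are back at 11 to 13, that settles it. Then rank the hypertensive animals by mean morning pressure, leaving out the early postoperative spike, and randomise within blocks. If you can't get in, use weeks two to four and start dosing as planned.

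If the controls are still high in the morning, check whether the room's light timer has changed. Next consider handling stress, which should ease with a few minutes of settling and a looser hold. Finally, compare your tonometer with a borrowed one.

For the rest of the study, pick a light-phase slot that fits your teaching, keep it at a fixed interval from dosing, and take a pretreatment baseline at that time. Keep the evening data too, labelled separately, since they show that the hypertensive eyes remain about 12 mmHg above shams at night.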